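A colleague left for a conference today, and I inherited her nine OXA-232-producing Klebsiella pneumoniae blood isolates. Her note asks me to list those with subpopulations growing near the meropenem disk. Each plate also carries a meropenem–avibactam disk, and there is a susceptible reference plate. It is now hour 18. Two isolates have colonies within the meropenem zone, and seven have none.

The natural move is to list those two and clear the bench. That could undercount, because this enzyme family's producers can look clean overnight and show colonies by hour 40. So I have two positives, pending species checks, and seven undetermined. I will take diameters and pictures, continue incubation for 22 hours and look again. To address fading drug, I will keep the reference plate alongside and rerun everything if its zone is invaded. I will also check whether avibactam prevents any late growth. Only isolates still clear at that second look get "screen-negative at 40 hours".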